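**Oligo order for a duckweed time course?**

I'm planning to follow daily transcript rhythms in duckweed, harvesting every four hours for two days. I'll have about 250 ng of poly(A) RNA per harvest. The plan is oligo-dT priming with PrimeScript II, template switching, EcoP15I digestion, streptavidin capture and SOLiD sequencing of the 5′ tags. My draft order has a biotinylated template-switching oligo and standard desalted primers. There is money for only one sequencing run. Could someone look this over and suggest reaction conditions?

**Best answer**

Change your order so that the oligo-dT primer and the template-switching oligo (TSO) both carry 5′ biotin-TEG. Labeling only the TSO looks sensible, since you want the beads to hold 5′ ends. However, you should expect a plain oligo-dT primer to give byproducts containing its own sequence, and those take reads away from your time points. Biotin-TEG on that primer suppresses them. This comes from bench experience, with no figure for the gain, but with only one run I would build it in from the start.

1. Design the primer with an EcoP15I site and a 20-base oligo-dT stretch. Give the DNA/RNA TSO its own PCR handle, an EcoP15I site and three 3′ riboguanosines. Also order a biotin-TEG PCR primer matching the TSO.
2. Reverse-transcribe more than 100 ng of poly(A) RNA with PrimeScript II and 1.2 µM of each oligo in 10 µl, at 42°C for 60 minutes.
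3. Hydrolyze the RNA. Make double-stranded cDNA with three PCR cycles, using 0.3 µM each of the modified oligo-dT primer and the biotin-TEG primer matching the TSO. Don't substitute a plain primer at this stage.
4. Purify the cDNA and digest it with 10 units of EcoP15I in 50 µl at 37°C for 16 hours.
5. Capture on streptavidin, and ligate 100 pmol of an adaptor with a degenerate two-base 5′ overhang.
6. Amplify for twelve cycles from the ligated adaptor and the TSO handle. Biotinylated poly(A)-end fragments can bind the beads too, so you need this primer pair to select the 5′ ends.
7. Gel-purify the product corresponding to both adaptors plus the tag, about 97 bp for SOLiD, and sequence 25 bases from the ligated adaptor.

Order enough of the modified oligos to use the same batch for every harvest.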